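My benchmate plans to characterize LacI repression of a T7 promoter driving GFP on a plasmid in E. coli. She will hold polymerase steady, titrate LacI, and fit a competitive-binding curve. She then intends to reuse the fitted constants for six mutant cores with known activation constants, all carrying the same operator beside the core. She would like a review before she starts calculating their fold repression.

The plan will overestimate repression. Her model sends every promoter to one background, whereas repressed T7 promoters plateau above it, at a height that depends on the operator and rises with drive, x (polymerase level over activation constant).

She should fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is repressor level and δ belongs to this repressor and operator arrangement. She also needs no-polymerase controls to establish background. I would have her predict and measure the most dissimilar core's floor, then reuse δ if it matches and measure all six if it doesn't.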